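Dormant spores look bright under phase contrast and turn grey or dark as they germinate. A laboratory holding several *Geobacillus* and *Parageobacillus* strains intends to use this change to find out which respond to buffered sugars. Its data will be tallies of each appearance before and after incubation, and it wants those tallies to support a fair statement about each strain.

The customary preparation cleans spores with ethanol and then activates them by heat, but in these genera that sequence all but abolishes the response being measured. A better procedure follows from what a tally requires.

First, the crop must be competent. Sporulate for four days at 55 °C, because one- or two-day harvests or a 5 °C shift can yield unresponsive spores, particularly in *Geobacillus*. Week-old crops may ignore lactose.

Second, and most important, the spores must be activated. With water washing only, they do not respond. With ethanol or heat, they do. With ethanol and then heat, germination is 5% or less, and washing in between does not protect them. Hence the right number of treatments is one. Either expose them to 50% ethanol at 25 °C for an hour and wash four times in water, or hold water-washed spores at 100 °C for 30 minutes and put them on ice. Establish how any donated stock was cleaned before heating it.

Third, strain and treatment effects must be separable. Divide three independent preparations of each strain into untreated, ethanol, heat and ethanol-then-heat portions. Incubate each at 55 °C with and without 100 mM glucose, generally a better trigger than lactose or casein hydrolysate.

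Fourth, a tally is a sample. Examine n = 100–150 spores at zero and four hours, and take p = (dark + grey)/n. Each spore has two possible outcomes, so the standard error is √[p(1−p)/n]. Call values under about 5% below quantification, and reserve time courses for responsive treatments.

Finally, brightness does not show death. After a failure, plate on rich agar and consult the single treatments before declaring a strain unresponsive.

The mechanism is unproven and the evidence comes from few strains. For gentler heat, reversed order, longer incubation or foods, run the four portions under those conditions.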